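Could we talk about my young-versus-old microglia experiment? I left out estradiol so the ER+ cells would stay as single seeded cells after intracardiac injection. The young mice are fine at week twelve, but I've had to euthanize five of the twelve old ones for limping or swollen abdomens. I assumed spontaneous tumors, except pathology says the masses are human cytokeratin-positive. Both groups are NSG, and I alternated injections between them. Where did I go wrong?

Your injections were probably fine. The weak point was assuming that omitting estradiol would hold the cells dormant at both ages. These are metastases, probably in bone and in ovary or liver, and I would consider two explanations.

1. My first bet is the aged host itself. Some ER+ lines that need estradiol in young mice grow without it in mice over a year old, in both body and brain. Why is unclear, but ovariectomy is unlikely to prevent it. Plan for systemic disease in most old mice, with an earlier endpoint, around four to six weeks, or intracarotid injection to limit body seeding. Lines differ, so pilot the timing, and add mice to cover age-related deaths.
2. Different hormone exposure is less likely, though intact aging females can pass through persistent estrus, with sustained estrogen and little progesterone. Take daily vaginal smears from both groups until collection, and check uterine weights and ovarian histology at necropsy. Persistent cornification and strong tumor PR staining would support this, while atrophic uteri would favor age. To separate the two, include mice of both ages ovariectomized two to three weeks before injection in your pilot.

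For now, assume the old survivors have metastases too. Check them daily against humane endpoints, image head and body separately if the cells carry luciferase, and consider collecting both groups together promptly. Systemic tumor burden can alter microglia, and the seven remaining old mice are a selected group, so record burden and report the five separately. Stain brains for human cytokeratin and Ki67, since cells there may also have grown out, and include sham-injected controls at both ages next time.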